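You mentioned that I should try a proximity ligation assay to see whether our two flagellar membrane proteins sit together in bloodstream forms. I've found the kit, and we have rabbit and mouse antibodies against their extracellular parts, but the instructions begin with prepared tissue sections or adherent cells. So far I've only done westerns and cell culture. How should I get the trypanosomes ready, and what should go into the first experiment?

Fix them cold in suspension and stick them to slides, then treat them as adherent cells.

1. Chill five million cells with five volumes of ice-cold PBS with glucose, pellet (800 g, 10 minutes, 4°C) and wash in the same buffer.
2. Fix in prechilled 3% formaldehyde on ice for 10 minutes, then wash in PBS. Warmer fixation can hide proteins beneath the VSG coat, probably by crosslinking it over them.
3. Settle 200,000 per well on poly-L-lysine slides for 30 minutes. Keep them wet and skip detergent.
4. Titrate each antibody by ordinary immunofluorescence first (1:100 to 1:1000). If the coat still blocks staining, try cold methanol fixation.
5. Follow the kit from blocking, including both antibodies, each alone and neither. Ideally add a known neighbouring pair, a knockdown and an unrelated flagellar membrane protein.

Count dots on about 100 cells per condition. Signal means within roughly 40 nm, so the unrelated protein reveals chance proximity.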